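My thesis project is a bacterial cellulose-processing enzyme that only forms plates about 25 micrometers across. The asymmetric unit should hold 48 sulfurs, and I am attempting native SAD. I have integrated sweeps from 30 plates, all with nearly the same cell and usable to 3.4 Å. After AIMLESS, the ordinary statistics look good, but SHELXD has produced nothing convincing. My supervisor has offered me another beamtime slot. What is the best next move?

Data like yours arise when each tiny crystal contributes a noisy view of Bijvoet differences near 1%, distorted by its own absorption and illuminated volume. Pooling reduces the random noise, but whatever distortion survives scaling can remain larger than the sulfur contribution. Good ordinary statistics will not reveal this, and extra beamtime may not cure it.

Reprocess before you travel. Return to the unmerged intensities, verify a common indexing, and combine all 30 plates with phenix.scale_and_merge, leaving I+ and I− distinct. Local scaling with anomalous weighting can recover a signal that seemed absent. Include plates whose own anomalous correlation is nil, and reduce minimum_datafile_fraction to about 0.05 if sweep lengths are uneven.

The benefit is not established across many proteins, so put both merges through SHELXC. Pure noise gives d″/σ near 0.8. Repeat SHELXD with a cutoff where it is about 1.3–1.4, and verify outstanding solutions by density modification. If the signal stays weak, use the slot for long, low-dose sweeps on your best plates, building multiplicity into the hundreds.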